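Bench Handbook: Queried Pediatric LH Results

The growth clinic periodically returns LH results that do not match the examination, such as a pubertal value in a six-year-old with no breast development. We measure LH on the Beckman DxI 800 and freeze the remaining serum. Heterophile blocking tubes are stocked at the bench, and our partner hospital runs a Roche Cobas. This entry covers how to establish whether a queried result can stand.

Never release a blocked DxI value as corrected LH. Most sera barely move after treatment, but a substantial minority rise falsely by 2- to 40-fold.

1. Send untreated serum for Cobas testing first. Our assay's goat anti-mouse particles probably react with the blocker's mouse antibodies, although this is unproven.
2. If tubes are used, run treated and untreated portions on both analyzers with several interference-free sera. A single control can miss a sporadic jump.
3. Plot treated/untreated ratios on a log axis. Record the median, range, and fractions doubled or halved, because the median alone conceals extremes.
4. Flag changes exceeding 2.8 times the replicate CV, since smaller ones may be noise.
5. Establish the normal analyzer offset from untreated pairs, so that bias is not mistaken for interference.
6. Treat a rise seen only on the DxI as a probable tube artifact. A fall into agreement with the Cobas supports real interference.
7. Refer unresolved untreated discrepancies to Beckman, because interference against goat antibodies or alkaline phosphatase may survive blocking.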